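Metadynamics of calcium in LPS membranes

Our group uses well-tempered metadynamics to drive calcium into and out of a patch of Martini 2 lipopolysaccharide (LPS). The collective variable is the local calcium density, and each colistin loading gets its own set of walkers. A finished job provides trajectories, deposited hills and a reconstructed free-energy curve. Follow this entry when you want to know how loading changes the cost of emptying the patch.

1. Restart snapshots spanning the density range at every loading, holding each at its density for the same duration. Depletion can freeze Martini 2 sugars, ions and water, and averaging over a whole walker mixes frozen and mobile periods.

2. Map the mean lateral densities of calcium, core and headgroup water separately over each hold's last microsecond. Trapped beads show as distinct dots. Trust water most, since even mobile LPS is sluggish.

3. Average the lipid A phosphate fluctuations, √⟨|x − ⟨x⟩|²⟩, over that interval. Dotted maps plus a fall relative to unbiased, peptide-free LPS locate the onset.

4. Mark each curve's own onset. Colistin promotes freezing at milder depletion, which may flip its apparent effect, and walkers can agree because they all froze.

5. Compare costs only where every loading is mobile. Without such a range, or if steepening follows freezing, record the effects as inseparable.

6. Verify the direction with equally screened atomistic runs, with and without peptide. Excluding frozen ranges is an unvalidated precaution, and the ordering could be partly physical.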